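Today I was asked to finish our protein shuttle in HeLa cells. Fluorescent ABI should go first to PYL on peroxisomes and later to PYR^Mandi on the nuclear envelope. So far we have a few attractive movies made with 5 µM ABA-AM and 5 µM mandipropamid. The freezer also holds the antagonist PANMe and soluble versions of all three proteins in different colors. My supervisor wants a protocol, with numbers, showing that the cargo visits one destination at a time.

The first leg worries me most. PYR^Mandi descends from an ABA receptor, and calling it ABA-insensitive does not make it silent in cells. At 5 µM ABA-AM, I should expect a little ABI to reach the nuclear envelope early. PYL will not compete that away, and bright peroxisomes could easily distract me from it. The reverse direction should be fine, since mandipropamid gives no detectable PYL binding.

I will begin with the soluble trio, challenge it with each drug alone at 5 µM, and read both receptor pairs. Then I will step ABA-AM down. My best guess is 200 nM, which should hold stray binding under a tenth while still engaging PYL in roughly ten minutes.

For numbers, I will use raster spectral image correlation spectroscopy on cells whose brightest channel is at most three times the dimmest. For each pair I need max(Gij/Gi, Gij/Gj), the larger ratio of the cross-correlation amplitude to either autocorrelation amplitude. A diffusion fit will tell me whether a faint signal is real: sensible parameters indicate binding, while noise without meaningful convergence gets zero. Each day I will also measure unlinked fluorophores and tandem fusions, subtract the unlinked value, and divide by the similarly corrected tandem value.

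I will pick the dose that balances low leak against adequate PYL binding. I must resist raising it to match mandipropamid, which can be about twice as efficient.

Next I will return to the anchored receptors and measure ABI colocalization at both structures before and after dosing. If that holds up, the shuttle will run as 200 nM ABA-AM, then 20 µM PANMe for release, then 200 nM mandipropamid.

Support for these doses is modest and comes from COS-7 cells, so my HeLa titration has the final say.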